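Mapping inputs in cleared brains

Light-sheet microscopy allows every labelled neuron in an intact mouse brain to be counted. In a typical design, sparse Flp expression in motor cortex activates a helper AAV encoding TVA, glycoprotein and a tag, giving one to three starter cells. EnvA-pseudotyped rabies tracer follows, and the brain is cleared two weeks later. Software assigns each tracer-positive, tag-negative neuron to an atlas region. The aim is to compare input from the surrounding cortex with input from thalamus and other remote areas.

Tag-negative neurons acquire tracer by two routes. Some receive it from a starter. Others admit it directly, because the helper leaks a little TVA without recombinase while making too little tag to detect. These cells cluster at the injection site and apparently lack enough glycoprotein to label remote areas. They can rival a single starter's local inputs in number, and better imaging cannot tell the two apart.

Prepare several Flp-free animals with the same virus batches, doses, coordinates and counting pipeline. Match survival time, since labelling accumulates. Confirm that their remote regions are empty and compare local spread between groups.

Let L be the local count excluding starters, D the distant count, and B the local count in a control. Estimate the ratio as (mean L − mean B)/mean D, bootstrapping animals in both groups for an approximate interval. Then compute (L − Bmax)/D for each brain, where Bmax is the highest control count. Retain brains with L at or below Bmax, describing their local labelling as indistinguishable from background. Report raw, control and corrected values, and claim only what survives subtraction.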